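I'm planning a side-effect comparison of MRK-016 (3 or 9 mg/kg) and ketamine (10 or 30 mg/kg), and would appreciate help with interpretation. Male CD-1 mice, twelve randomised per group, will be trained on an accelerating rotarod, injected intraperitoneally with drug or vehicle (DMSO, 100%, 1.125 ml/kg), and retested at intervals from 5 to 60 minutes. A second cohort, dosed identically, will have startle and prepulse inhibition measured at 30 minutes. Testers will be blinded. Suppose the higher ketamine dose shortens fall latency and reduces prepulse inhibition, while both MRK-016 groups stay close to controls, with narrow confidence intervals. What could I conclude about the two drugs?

I'll start with what the mouse goes through. A 35 g animal receives about 40 µL of neat DMSO, roughly 1.2 g/kg. It probably feels brief abdominal irritation while that small volume is diluted and absorbed, and five minutes later it is back on the rod. Could the solvent depress performance or startle enough to hide a drug effect? Marked sedation generally takes larger doses, and the controls receive the same injection. To mask impairment, DMSO would have to leave them with little coordination or prepulse inhibition to lose. Ketamine lowering both measures shows that there was room to fall, so a modest shared shift wouldn't change my reading.

Next I wonder whether the mouse is still under the drug's influence when measured. Both compounds enter the brain quickly and are cleared fairly rapidly in rodents. Repeated runs from 5 to 60 minutes should span the early peak and recovery, with practice and fatigue shared by controls. The mouse in the startle chamber comes from a separate cohort, so it arrives without that exertion. At 30 minutes its drug levels are probably falling, but MRK-016 would have to disappear exceptionally fast for even 9 mg/kg to be inactive by then. I would simply attach the time point to that conclusion.

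I would conclude that ketamine at 30 mg/kg impairs motor coordination and sensorimotor gating, whereas MRK-016 at 3 and 9 mg/kg has no appreciable effect on rotarod performance over the first hour or prepulse inhibition at 30 minutes. Ketamine demonstrates that the assays can detect impairment, and the narrow intervals make the MRK-016 result an informative negative. MRK-016 therefore has the cleaner profile on these two measures, at these doses, in male CD-1 mice.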